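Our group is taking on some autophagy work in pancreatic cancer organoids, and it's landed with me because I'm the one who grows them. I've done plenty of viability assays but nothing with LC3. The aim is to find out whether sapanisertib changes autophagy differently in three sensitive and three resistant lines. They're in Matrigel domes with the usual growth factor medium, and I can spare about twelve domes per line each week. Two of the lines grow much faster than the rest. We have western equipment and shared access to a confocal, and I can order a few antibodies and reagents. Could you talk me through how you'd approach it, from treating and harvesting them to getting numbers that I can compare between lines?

I'd compare LC3-II flux by western. Give each line vehicle or 100 nM sapanisertib for 6 hours, with or without 100 nM bafilomycin A1 for the last two. Pool three domes per condition and repeat over three weeks, piloting one line first for yield.

Stagger seeding so organoids are similarly sized, and feed everything the day before.

Remove Matrigel with ice-cold Cell Recovery Solution for 30 minutes, keeping the drugs present, then wash and lyse in SDS with protease and phosphatase inhibitors. Blot LC3B (15% gel, 0.2 µm PVDF), p62 and phospho-4E-BP1, which confirms mTOR inhibition.

Normalise LC3-II to actin, since leftover Matrigel distorts protein assays. Flux is the signal with bafilomycin minus without. Compare each line's treated-to-vehicle flux ratio, counting lines as your replicates (three per group). Report vehicle flux too. Where it's high, as is common in pancreatic cancer, sapanisertib might lower LC3-II through faster clearance, so judge a weaker band against its bafilomycin partner.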